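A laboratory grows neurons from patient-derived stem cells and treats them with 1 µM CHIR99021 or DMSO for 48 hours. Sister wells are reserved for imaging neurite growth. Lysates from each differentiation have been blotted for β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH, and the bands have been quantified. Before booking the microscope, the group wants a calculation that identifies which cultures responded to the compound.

Normalize each target separately to GAPDH or a total-protein stain, accept cultures on a rise in β-catenin, and allow total GSK3β to fall.

The reason follows from how a band forms. Within the linear range, its intensity is proportional to the amount of lysate loaded multiplied by the target's abundance in that lysate. Dividing by a stable reference cancels loading, and dividing by matched vehicle cancels the antibody's response factor:

Fold change = (band/loading control) in treated cells ÷ (band/loading control) in vehicle.

Total GSK3β looks like a stable reference because CHIR99021 acts by competing with ATP. However, treatment can also lower the amount of the protein. If P and T are the fold changes in phospho-Ser9 and total GSK3β, their ratio changes by P/T. Setting P = 1 and T = 0.5 doubles the ratio with no extra phosphorylated protein. Demanding T = 1 could likewise exclude responsive neurons.

This leads to five steps.

1. Confirm comparable loading from GAPDH or the stain. If every band weakens together, investigate loading, transfer or degradation.
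2. Calculate separate fold changes for β-catenin, total GSK3β and phospho-Ser9.
3. Use several independent pilot cultures at your dose and duration, ideally confirmed by AXIN2 induction or a Wnt reporter, to set a β-catenin cutoff beyond vehicle variation. Check that confirmed cultures pass and vehicle-only comparisons fail.
4. Accept comparably loaded cultures that clear the cutoff, and state in the protocol that lower total GSK3β is acceptable.
5. Record phospho-Ser9 without scoring it, since the drug does not need that phosphorylation. Show P and T beside any ratio.

The size and mechanism of the decrease are unsettled, and it does not appear under all conditions. Count it as supporting evidence only if your pilots reproduce it.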